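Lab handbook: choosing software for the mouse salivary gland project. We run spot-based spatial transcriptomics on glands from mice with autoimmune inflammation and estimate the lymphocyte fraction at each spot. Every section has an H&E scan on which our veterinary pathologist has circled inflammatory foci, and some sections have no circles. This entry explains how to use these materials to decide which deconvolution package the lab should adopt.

A quick ranking that counts everything outside the circles as negative can demote the best package. Annotators sometimes skip entire dense foci, and detecting those then counts as error.

1. Regard uncircled spots as unverified, even on sections without circles, because these can also hold foci.
2. For each package and section, collect uncircled spots whose estimate exceeds the upper quartile plus 1.5 interquartile ranges. Merge the lists to avoid favoring one package.
3. Add equally many random other spots, plus circled ones, to show how background and accepted foci are graded.
4. Have another pathologist grade shuffled, spot-sized crops from 1 (low infiltration) to 3 (high). Hide groups and estimates so that expectations cannot steer grading.
5. Compare candidates with random spots by a one-sided rank-sum test. Higher grades resembling circled foci indicate omissions, while background-like grades suggest software errors.
6. Using a positive grade fixed beforehand, score with original labels, with reviewed spots corrected, and with disputed spots removed. If the order changes, report it as unresolved, since it depends on doubtful labels.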